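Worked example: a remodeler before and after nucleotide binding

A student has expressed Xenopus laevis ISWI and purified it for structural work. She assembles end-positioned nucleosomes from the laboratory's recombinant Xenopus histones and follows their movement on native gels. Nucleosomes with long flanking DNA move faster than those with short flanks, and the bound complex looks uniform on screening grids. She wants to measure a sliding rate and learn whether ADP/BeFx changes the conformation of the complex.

Histone source becomes a concern when the enzyme evolved alongside substantially different histones. Budding yeast INO80, for instance, works tens of times more slowly on frog nucleosomes, which mask its structural response to nucleotide while preserving its flank preference. That enzyme needs yeast H2A, H2B and H3. Here, however, the remodeler and all four histones come from Xenopus. The standard substrate is already the right one, and the student should proceed with it.

She first measures sliding under single-turnover conditions. A reasonable starting point is 40 nM enzyme with 10 nM nucleosomes, raising the enzyme until the rate stops increasing. She starts the reaction with ATP, quenches aliquots at intervals and quantifies the shifted fraction in each lane.

Several samples must fall on the rising part of the curve. If the first is already near the plateau, she cools the reaction or reduces ATP, applying the same conditions to everything she intends to compare. She then fits y = p + (y0 − p)exp(−kt), in which y is the fraction remodeled at time t, y0 its initial value, p its final value and k the rate constant. Independent repeats provide the uncertainty.

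For the structures, she prepares grids with and without ADP/BeFx from one batch of complex. She combines the datasets for classification and afterward counts how many particles each condition contributes to each class. The features to examine are nucleotide occupancy, closure of the ATPase lobes, the path of the DNA and the density of accessory domains. Otherwise sound particles should be retained when a domain is faint, since it may be mobile.

She can interpret the outcome in the ordinary way, subject to map resolution and the use of an analog and artificial positioning DNA. Preparing histones from another species would add work without helping to answer her question.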